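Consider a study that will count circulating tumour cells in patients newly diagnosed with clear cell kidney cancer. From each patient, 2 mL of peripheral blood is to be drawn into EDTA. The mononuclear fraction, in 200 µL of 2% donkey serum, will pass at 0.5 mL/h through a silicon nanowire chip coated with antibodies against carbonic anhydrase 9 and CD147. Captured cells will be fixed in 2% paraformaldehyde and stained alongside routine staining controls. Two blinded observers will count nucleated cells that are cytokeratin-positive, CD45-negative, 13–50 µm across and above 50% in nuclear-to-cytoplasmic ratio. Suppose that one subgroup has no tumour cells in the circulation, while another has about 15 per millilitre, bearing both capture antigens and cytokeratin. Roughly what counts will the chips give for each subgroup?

We start with what goes in. At 15 cells per millilitre, 2 mL holds about 30 tumour cells, alongside roughly two to four million mononuclear cells. The 200 µL takes 24 minutes to pass, so each cell spends seconds to a few minutes in typical channels, enough for repeated contact with the surface. If we keep roughly 70–80% through the density separation and 70–90% through capture and scoring, we end up with about 15–22 cells.

Could normal cells supply a similar count? CD147 is also on leukocytes, so we should expect thousands of them to stick, perhaps many more. To be counted, however, one must appear cytokeratin-positive, lack CD45 and reach 13 µm. Lymphocytes are mostly too small, monocytes carry CD45, and red cells and platelets have no nucleus. With 10,000 to 100,000 retained leukocytes, we would need about one in 700 to one in 7,000 to pass every test to mimic our signal. With working stains, an occasional miscall is much more likely. The needle might introduce a few skin cells, but these must also survive separation and be captured, and mature squamous cells fail the nuclear ratio criterion.

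Could those leukocytes use up the surface? Even 100,000 cells at about 100 µm² each cover only 0.1 cm², against a capture area probably measuring a few square centimetres. We would need most of the input to stick firmly under flow before space became limiting. That is unlikely, given that tumour cells have the advantage of greater contact area and both antigens.

We therefore expect usually zero, and occasionally one or two, cells per chip in the subgroup without circulating tumour cells. The other should give roughly 15–25 per chip, or about 10 per millilitre, with sampling scatter of four or five cells either way. The subgroups should separate clearly.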